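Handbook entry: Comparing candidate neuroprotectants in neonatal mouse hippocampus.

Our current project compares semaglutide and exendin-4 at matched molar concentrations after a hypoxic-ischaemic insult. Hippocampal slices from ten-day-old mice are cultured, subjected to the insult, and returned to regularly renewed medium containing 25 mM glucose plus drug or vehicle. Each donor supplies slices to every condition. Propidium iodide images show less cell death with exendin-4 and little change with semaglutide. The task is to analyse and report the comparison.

In living injured pups, semaglutide can cause prolonged hypoglycaemia and deaths that probably conceal protection, so a null result there calls for blood glucose measurements and a lower dose with glucose support. Here the drug is applied to slices whose glucose is supplied by the medium. There is no systemic glucose response to hide a benefit, and the standard analysis applies.

1. Code the images before measuring them. Blinding keeps expectations from influencing where regions are drawn.
2. Apply the exclusion rules set before the experiment. Slices damaged during preparation add unrelated cell death, but removing them after seeing their treatment invites bias.
3. Confirm that injured vehicle slices show clearly more death than uninjured slices, without saturating the signal. Protection is hard to detect if the insult is trivial or overwhelming.
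4. Measure fluorescence in the same anatomical regions, using identical settings and background subtraction. Hippocampal regions differ in vulnerability, so inconsistent sampling can mimic a drug effect.
5. Average the slices within each donor and condition. Slices from one animal are related, and counting them as independent overstates precision.
6. Fit a model with treatment as a factor and donor as a block. Compare each drug with vehicle and the drugs with each other, adjusting for multiple comparisons. One significant result beside one non-significant result does not establish a difference between drugs.
7. Report effects with confidence intervals. If the semaglutide interval excludes a worthwhile benefit, conclude that it gave no useful protection at this concentration and timing. If the interval is wide, call the result inconclusive and calculate how many donors would resolve it.
8. Follow up with a concentration series if potency matters to the project. Semaglutide binds albumin strongly, so equal added concentrations need not give equal free concentrations in medium containing serum.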